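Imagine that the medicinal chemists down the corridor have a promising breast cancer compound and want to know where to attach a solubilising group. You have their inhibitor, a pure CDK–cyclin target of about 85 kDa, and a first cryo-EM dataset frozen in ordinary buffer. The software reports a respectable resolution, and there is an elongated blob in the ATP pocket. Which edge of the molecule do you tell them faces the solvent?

Before you answer, open the angular distribution. These little complexes can lie almost all one way, and then density stretches along the viewing direction. The overall resolution figure can hide that. Fit the compound into the smear, and your colleagues may spend months modifying the wrong edge.

Suppose you do find one dominant view. Could you tilt? Coverage goes as the sine of the angle, so thirty degrees leaves half of Fourier space empty. Go back to the bench instead. On ice, mix protein at 0.4 mg/mL with inhibitor and 200 micromolar additive peptide, the lysine-rich one, 21 residues long, that resembles cyclin B1's amino terminus. Freeze it on gold grids, with a peptide-free control, because support for this trick is still slim.

Take at least 500 movies of each into 3D refinement, and compare coverage and directional resolution. Launch the big collection only when the views have spread and the streaks have gone. Then check that you aren't modelling additive as ligand. Now you can advise the chemists.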